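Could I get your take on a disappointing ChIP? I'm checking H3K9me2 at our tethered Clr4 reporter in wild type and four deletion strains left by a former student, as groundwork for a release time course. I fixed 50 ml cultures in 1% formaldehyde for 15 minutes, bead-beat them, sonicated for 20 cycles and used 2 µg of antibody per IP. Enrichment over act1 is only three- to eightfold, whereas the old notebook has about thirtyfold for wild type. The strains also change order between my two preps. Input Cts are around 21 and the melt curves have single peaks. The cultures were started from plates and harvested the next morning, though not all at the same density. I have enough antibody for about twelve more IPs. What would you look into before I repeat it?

I'd suspect the cultures first, since uneven growth and mixed silencing states could explain the shuffled rankings. Restreak from frozen stocks, confirm the tether and reporter silencing, and harvest tet-free cultures at OD600 0.5 to 0.8.

Before spending antibody, run decrosslinked input on a gel, aiming for 200 to 500 bp, and check that bead-beating breaks most cells. Also run dg or dh primers on your existing samples. Strong centromeric enrichment points to the reporter strains, while weak enrichment points to the IP. Compare percent input too: high act1 calls for stiffer washes, and low target recovery suggests the antibody or beads.

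Then spend four IPs on two wild-type cultures, clr4Δ and wild type with a borrowed, proven antibody lot, matching chromatin amounts. Repeat the panel once wild type is reproducible.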